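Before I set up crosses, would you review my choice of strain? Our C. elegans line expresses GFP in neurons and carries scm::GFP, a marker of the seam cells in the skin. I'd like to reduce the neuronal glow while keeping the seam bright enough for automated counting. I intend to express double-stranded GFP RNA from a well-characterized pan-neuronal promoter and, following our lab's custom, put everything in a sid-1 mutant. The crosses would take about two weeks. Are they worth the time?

Yes, keep the crosses. The tissue making the RNA decides this.

An ordinary strain is the right starting point when the source is the hypodermis, the main skin tissue. In C. elegans, a GFP hairpin made there strongly silences hypodermal GFP without visibly dimming scm::GFP next door. That design uses the dpy-7syn1 promoter, since native dpy-7 is weakly active in dividing seam cells. Because labs differ on spread and sparing of endogenous genes isn't established, someone using it should examine both tissues and turn to sid-1 if the seam dims.

Your RNA will come from neurons. In this worm, neuronal hairpins silence many other tissues, including the seam, so with normal transport you should expect to lose signal in the very cells you want to count. A sid-1 mutant cannot import silencing RNA, but cells that make the RNA themselves can still use it.

Cross your reporters into the mutant, introduce the neuronal construct, and run your counts as planned.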